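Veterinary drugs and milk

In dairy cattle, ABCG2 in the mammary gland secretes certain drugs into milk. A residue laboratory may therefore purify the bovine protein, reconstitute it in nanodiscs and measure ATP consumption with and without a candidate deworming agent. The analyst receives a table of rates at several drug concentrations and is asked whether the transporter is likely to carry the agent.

Read each rate as approximately (1 − f) × v_empty + f × v_loaded, where f is the drug-bound fraction. A membrane that accelerates empty cycling can turn stimulation into suppression, so a decrease cannot exclude transport. With human ABCG2, the substrate topotecan raises hydrolysis in liposomes but lowers it in nanodiscs, probably by hindering closure. Smaller estrone-3-sulfate raises even the high nanodisc rate.

The bovine protein may behave differently. Assay the agent in both membrane systems beside a known stimulator and inhibitor, then measure ATP-dependent uptake into vesicles before answering.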